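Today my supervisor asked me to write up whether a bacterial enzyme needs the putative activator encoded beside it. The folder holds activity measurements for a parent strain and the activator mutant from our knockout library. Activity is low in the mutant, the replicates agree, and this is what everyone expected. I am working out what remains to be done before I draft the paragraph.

A quick write-up would credit the activator for a loss that might come from damage to the enzyme's own gene. Library deletions can overrun into neighbors, as Keio ΔyqhC does into yqhD, and every replicate inherits the defect.

So I will locate the construction primers' homology arms in the parent genome and see what currently annotated features lie between them. If the target and its control region are spared, I can write. Otherwise, I need a narrower deletion inside the activator gene, with sequenced junctions and fresh assays, before claiming any dependence.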